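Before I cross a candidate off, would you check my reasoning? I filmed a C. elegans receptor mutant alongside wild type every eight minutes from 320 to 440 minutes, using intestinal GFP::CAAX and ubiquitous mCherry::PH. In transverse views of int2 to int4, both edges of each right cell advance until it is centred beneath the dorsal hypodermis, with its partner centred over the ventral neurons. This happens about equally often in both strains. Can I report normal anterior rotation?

Yes, you can. A dorsal/ventral arrangement misleads when it is inferred from nuclei, which can take those positions inside cells that never turned. Your CAAX and PH reporters label membranes, so you watched the cells themselves move against the midline tissues. Your films also begin before rotation and show the right cell going dorsally, which establishes the normal direction.

Tabulate the proportion rotated for each ring and strain, with embryo counts and confidence intervals. Report that you detected no defect in int2 to int4, and move to your next candidate.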